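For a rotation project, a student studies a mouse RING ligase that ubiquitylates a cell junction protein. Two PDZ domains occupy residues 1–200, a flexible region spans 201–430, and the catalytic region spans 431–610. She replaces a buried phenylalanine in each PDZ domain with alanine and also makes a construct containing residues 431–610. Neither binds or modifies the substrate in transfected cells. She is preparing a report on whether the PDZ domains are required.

1. Both substituted residues are buried, and the fragment lacks the flexible region. Why does that matter?

Misfolded domains might obstruct the enzyme, and the missing linker might bind substrate. Neither failure proves a PDZ requirement.

2. Which construct should she have made first?

She should have expressed 201–610, removing both domains while preserving the linker, and compared binding and ubiquitylation with equally expressed wild type.

3. How should she read its outcome?

Success shows that the domains are dispensable here, overriding both earlier failures. Failure calls for other boundaries and folding checks.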